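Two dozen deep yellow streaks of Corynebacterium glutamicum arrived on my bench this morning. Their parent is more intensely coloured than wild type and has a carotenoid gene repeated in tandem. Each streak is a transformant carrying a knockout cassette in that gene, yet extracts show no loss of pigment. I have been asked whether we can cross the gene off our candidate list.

Crossing it off would assume that somebody has tested both copies. Nobody knows that, because one knockout can dominate recovery while the one that would fade the colour never appears. So I need an address for each cassette. I will run PCR to a point beyond the insertion, starting from the unique flank for the leading copy and the repeat junction for the trailing copy, and exclude clones that lost the duplication. Any copy left unhit stays a candidate while I test its upstream DNA in a reporter and attempt position-specific targeting.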